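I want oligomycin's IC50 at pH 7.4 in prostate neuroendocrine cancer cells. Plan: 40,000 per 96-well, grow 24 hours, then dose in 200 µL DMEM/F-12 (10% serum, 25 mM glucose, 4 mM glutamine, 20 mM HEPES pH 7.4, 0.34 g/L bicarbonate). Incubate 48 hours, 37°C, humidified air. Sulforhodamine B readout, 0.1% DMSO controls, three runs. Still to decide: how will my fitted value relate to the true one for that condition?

Sulforhodamine B reports protein fixed to the well, so your curve measures retained biomass, with slowed growth, death and detachment all lowering the signal. If oligomycin did nothing, treated wells would match the DMSO controls. Cells that compensate through glycolysis may give only a partial decline.

Could acid create or hide a response? Oligomycin drives lactate production, and acidity can restrain the glycolysis that treated cells depend on. As a rough estimate, 60,000 cells releasing 0.2 to 0.5 pmol per cell per hour would add 3 to 7 mM acid to 200 µL over 48 hours. HEPES absorbs about 3.5 mM between pH 7.4 and 7.1, and your 4 mM bicarbonate absorbs more as CO2 escapes, with serum adding a little. That suggests a fall of a few tenths at most, mainly late in the incubation. Reaching pH 6.8 would take roughly 11 to 13 mM acid, which is possible for very glycolytic cells but above my expectation, especially near the IC50. The same estimate leaves plenty of glucose.

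Crowding could also hide inhibition if controls stop growing or their absorbance exceeds the linear range. Your seeding density is high, but neuroendocrine cells tend to be small, so it is not inherently excessive. You can dilute the solubilized dye if readings approach 2, and check that controls remain attached and have room to grow.

I expect your fitted value to be close to the true 48-hour IC50 for this condition, with any pH bias probably comparable to the variation between runs. Go ahead as planned, and measure the final pH in spare control and treated wells to confirm it stays within about 0.3 units. Leave the lower plateau free in the fit, and report it alongside the IC50, since the curve's midpoint may differ from the dose that halves biomass.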